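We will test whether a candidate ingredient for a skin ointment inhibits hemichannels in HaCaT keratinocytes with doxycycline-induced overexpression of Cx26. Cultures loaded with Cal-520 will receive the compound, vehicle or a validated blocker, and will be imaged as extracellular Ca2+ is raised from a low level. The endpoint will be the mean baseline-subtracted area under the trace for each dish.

Every dish will start in 60 µM Ca2+, with 15 minutes of equilibration at room temperature. We will not go lower to increase channel opening, because 20 µM eliminates the delayed wave that follows the initial spike in these cells. Our endpoint rests heavily on that wave, and without it real inhibition could be missed. After a baseline, we will raise Ca2+ to 2 mM and integrate ten minutes of signal. We will report the compound's reduction in area as a fraction of the difference between vehicle and blocker dishes.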